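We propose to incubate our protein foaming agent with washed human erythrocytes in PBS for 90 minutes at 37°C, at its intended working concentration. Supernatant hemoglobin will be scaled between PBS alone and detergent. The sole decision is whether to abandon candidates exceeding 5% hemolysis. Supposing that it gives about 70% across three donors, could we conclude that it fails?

The proposal relies on a single reference, and an active reference conceals effects in its own direction. A "neutral" insert that suppresses splicing, for instance, makes true suppressors look idle. Washed cells can likewise lyse in PBS, while added protein probably protects them, so weak hemolysis can vanish on subtraction.

That may well happen here, but it would make the estimate too low. Correcting it could only raise a figure that is already fourteen times the limit.

The conclusion would therefore stand, and I support the design as written. Calculate 100 × (test − PBS)/(detergent − PBS) for each donor, name the baseline in the report, and reject the candidate on that result.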